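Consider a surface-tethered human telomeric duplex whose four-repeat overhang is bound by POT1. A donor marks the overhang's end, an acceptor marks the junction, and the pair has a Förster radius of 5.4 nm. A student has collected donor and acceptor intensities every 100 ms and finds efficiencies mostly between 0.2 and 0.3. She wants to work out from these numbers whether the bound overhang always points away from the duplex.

Each frame reports E = 1/[1 + (r/R0)^6], so the dye separation is r = R0(1/E − 1)^(1/6). An efficiency of 0.25 gives about 6.5 nm. This places the tip on a sphere around the acceptor, and that sphere cuts through the duplex. Extended and looped shapes can therefore give the same reading.

Now move the acceptor four or five base pairs, about 1.5 nm axially and nearly to the opposite face. If that shortens a looped separation from 6.5 to 5 nm, the formula raises E to about 0.6. A tip pointing away would generally read lower instead.

It follows that she should keep the donor fixed and compare acceptors at the junction and roughly four and eight base pairs inside, under matched conditions. Each needs bare and bound baselines. Because rare visits contribute few frames, she should inspect hundreds of traces, report the dynamic fraction, and confirm that spikes survive protein washout. The highest excursions indicate the nearest site, though only approximately, since dye orientation and environment also affect E.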